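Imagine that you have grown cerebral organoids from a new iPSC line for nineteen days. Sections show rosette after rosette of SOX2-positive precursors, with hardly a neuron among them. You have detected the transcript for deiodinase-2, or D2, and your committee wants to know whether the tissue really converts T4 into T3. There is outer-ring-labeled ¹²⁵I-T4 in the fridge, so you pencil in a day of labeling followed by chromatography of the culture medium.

That experiment can show no T3 even when the enzyme is working well. To reach your sample, the product has to survive and leave the cell. Precursors may hold on to it, although that explanation is untested, and their deiodinase-3 may destroy it.

So break the cells open, and protect the product. Sonicate washed organoids on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Save some for a protein assay, then add dithiothreitol to 20 mM. For your pilot, put 50–100 µg protein in 200 µL with 100,000 cpm of freshly purified tracer and 1–2 nM T4. Include 10 nM unlabeled T3, which keeps deiodinase-3 occupied.

After one to three hours at 37°C, extract everything with two volumes of cold methanol, spin, and chromatograph. Take the fraction of counts in T3, subtract your tissue-free blank, and double it, because half the label leaves as iodide. Multiply by picomoles of T4, then divide by milligrams and hours. Remember that this gives you enzyme capacity, which may differ from production in living cells.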